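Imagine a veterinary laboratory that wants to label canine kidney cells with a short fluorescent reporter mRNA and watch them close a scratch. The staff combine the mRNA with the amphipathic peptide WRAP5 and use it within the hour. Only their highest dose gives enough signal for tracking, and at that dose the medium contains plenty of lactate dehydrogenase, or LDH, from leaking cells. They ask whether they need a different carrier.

Before they replace it, they have another variable to try, which is time in the refrigerator. We tend to think that total peptide fixes toxicity and that newer is better. However, assembled WRAP5 particles can lose most of their harshness over one to three months while still delivering mRNA well. A decline in free peptide might explain this, but that remains a guess.

Here is what they should do. They take 3 nmol of peptide per microgram of mRNA, for a charge ratio of 5. With each in an equal volume of 5% glucose, they add mRNA to peptide, wait half an hour and sonicate for five minutes. Then they leave that mixture at 4 °C for a month.

Our expectation rests on limited HeLa evidence, so dog cells need their own test. Old and newly mixed particles go on one plate for four hours without serum, followed by 10% serum. At 24 hours, the staff compare expression on one blot and calculate LDH release as 100 × (treated − untreated) ÷ (lysed − untreated). Less leakage with enough signal means they can keep their carrier.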